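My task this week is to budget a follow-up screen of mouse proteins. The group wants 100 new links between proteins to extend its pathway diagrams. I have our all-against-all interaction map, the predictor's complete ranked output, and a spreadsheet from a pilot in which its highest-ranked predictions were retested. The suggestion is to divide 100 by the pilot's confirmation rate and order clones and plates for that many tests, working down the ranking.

That division works only if the pilot's successes are the kind we need. A pathway link joins two different proteins, whereas this ranking also allows a protein to pair with itself. Self-interactions are much denser and confirm honestly, so an excellent pilot could contain almost no usable links.

I'll start by counting rows with matching identifiers in the pilot and in the upcoming stretch of the ranking. Then I'll calculate positives/(positives + negatives) separately for self-pairs and different-protein pairs, with confidence intervals, keeping failed tests and autoactivators apart.

The order list must be reranked without self-pairs or training pairs. If p is the confirmation rate for different proteins, I need roughly 100/p scorable tests, plus an allowance for failures. I'll also cost the lower confidence limit, since yield may decline further down the list.

If the pilot included only a handful of such pairs, I have no usable p, and the pooled rate cannot tell me how low it is. In that case I'll budget a small trial of the masked list, with positive and random references, before the main order.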